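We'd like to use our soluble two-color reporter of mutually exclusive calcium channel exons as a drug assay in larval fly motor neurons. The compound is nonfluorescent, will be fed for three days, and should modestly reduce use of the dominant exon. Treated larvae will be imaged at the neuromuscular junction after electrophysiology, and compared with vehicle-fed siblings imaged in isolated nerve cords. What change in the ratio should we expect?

A compound's own glow is the standard concern in a fluorescence assay, but yours has none.

The weak point is that the baseline comes from a different place than the test reading. Any standing offset between those places is added to the response, and when the two run in opposite directions, a real response can vanish.

Your controls provide somata and your treated animals provide terminals. With such reporters, terminals are more biased toward the dominant exon, even without treatment. This is documented for only one gene and has no known explanation, but it is what you should predict here. Since the drug should lower the ratio while the change of site raises it, you may see a weakened fall, no change, or even a rise. You could abandon a compound that works.

Put the vehicle-fed larvae through the same recording procedure and image the same identified terminals at the same settings. No general soma-to-terminal correction exists to rescue the present design.

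Run both treatments with a color-swapped reporter too. Within each treatment, take red/green from the construct whose dominant exon is red and green/red from the other. The square root of their product is your calibrated ratio; if you also image somata, calibrate those separately. Using animals as replicates, an effective drug should lower the terminal dominant-to-minor ratio in both constructs. If it lowers the ratio in one and raises it in the other, the change is following a fluorophore.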